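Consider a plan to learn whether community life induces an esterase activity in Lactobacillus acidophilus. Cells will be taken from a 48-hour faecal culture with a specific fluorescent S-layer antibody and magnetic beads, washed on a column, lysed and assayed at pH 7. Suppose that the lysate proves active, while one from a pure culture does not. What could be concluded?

The assay assigns a property of the whole preparation to its main constituent. Yet a small adhering population can supply all of a signal that the majority lacks. In placental samples, attached maternal cells contribute RNA that makes fetal genes appear to prefer their maternally inherited copy.

Here the attached population would be faecal bacteria with esterases of their own. They are absent from the pure culture, so their activity would look exactly like induction. The result would show only that something in the eluate is active.

Other species can adhere to L. acidophilus and be captured even by way of a specific antibody. To go further, bind antibody and beads, wash away any serum, and treat with 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. On limited evidence, this frees neighbours while retaining fluorescence and capture. Treat the pure culture identically, since trypsin probably trims surface proteins, and check the eluate by plating and sequencing before attributing any remaining activity to the target.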